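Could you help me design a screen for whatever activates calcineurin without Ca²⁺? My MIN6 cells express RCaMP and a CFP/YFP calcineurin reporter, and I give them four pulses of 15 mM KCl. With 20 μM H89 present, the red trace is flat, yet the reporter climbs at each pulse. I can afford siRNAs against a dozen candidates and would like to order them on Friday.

Hold the order, because those steps suggest Ca²⁺ is still spiking. RCaMP, with a Kd near 1 μM, can miss small rises. Co-express it with YC-Nano50 (Kd about 50 nM) in sister dishes, omitting the calcineurin reporter because their colors overlap. Repeat your pulses with and without H89, keeping the drug in every wash of treated dishes. Confirm that both indicators follow control pulses, then score reversible, pulse-locked yellow/cyan rises exceeding buffer-only exchanges. If these persist under H89, your flat trace gives no reason to screen for a Ca²⁺-independent activator.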